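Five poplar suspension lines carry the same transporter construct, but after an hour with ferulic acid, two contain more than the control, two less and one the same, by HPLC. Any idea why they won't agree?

My best bet is that the transporter is having little effect on this measurement, and you're seeing ordinary differences between lines. Independent poplar cultures drift apart in growth, aggregate size and phenolic metabolism. Within an hour, much of the ferulic acid can be conjugated, oxidised or bound into the wall, so the free pool says little about transport. Different expression levels alone should change the size of an effect, rather than reverse it.

Next most likely is assay variation. Ferulic acid enters largely as the uncharged acid, so small differences in medium pH change loading considerably. Use cells on the same day after subculture, sieve out clumps, and equilibrate equal fresh weights in fresh medium with 20 mM MES at pH 5.7. Silencing could explain the unchanged line, and cosuppression could reverse the effect if the gene has a close poplar counterpart, so check transgene and native transcripts by RT-qPCR, plus protein if it's tagged.

The quickest way to separate these is to run all five alongside at least three independent empty vector lines, in triplicate, over three subcultures. If the ranking shuffles, it's the assay or culture condition. If it holds but the controls spread just as widely, it's line background. If the differences exceed that spread and follow protein level, you probably have transport.

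For that run, feed about 50 µM and sample at 1, 2, 5, 15 and 60 minutes. Filter quickly, wash with cold buffer, freeze, and extract in 80% methanol with an internal standard. Analyse the medium too, and hydrolyse part of each extract with alkali to recover esterified ferulate, and with beta-glucosidase for glucosides. Judge direction from how free plus conjugated ferulate divides between cells and medium, checking that recovery is similar across lines, since an exporter can raise the free pool while depleting the conjugates. Keep samples out of bright light, since isomerisation can split the peak.

If background still dominates, use an inducible construct so that each line is its own control, or measure transport in membrane vesicles, which removes most of the metabolism.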